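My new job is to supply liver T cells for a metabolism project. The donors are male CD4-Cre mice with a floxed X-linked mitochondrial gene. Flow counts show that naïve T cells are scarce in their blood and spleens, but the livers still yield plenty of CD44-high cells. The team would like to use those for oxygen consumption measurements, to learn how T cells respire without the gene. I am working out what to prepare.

The good yield needs explaining before I hand anything over. If deletion handicaps T cells, the few that escaped Cre can expand into the vacant space and become CD44-high. By choosing the plentiful population, I could be selecting cells with an intact gene, and their normal respiration would make it look dispensable.

I will sort the liver CD4 and CD8 populations intended for the assay, along with splenic naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages. Each gets genomic PCR for floxed and deleted alleles, however young the donor.

For mixed fractions, I will measure the floxed exon by qPCR and calculate r = 2^(−ΔΔCt), normalizing to an unaffected locus and to Cre-negative floxed male cells. These males carry one copy, so r is the fraction of undeleted cells, and the mutant count is the total multiplied by (1 − r).

If the liver cells largely retain the gene, I will report that mutants have been replaced. The respiration assay should then use a subset from young mice in which I have confirmed deletion.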